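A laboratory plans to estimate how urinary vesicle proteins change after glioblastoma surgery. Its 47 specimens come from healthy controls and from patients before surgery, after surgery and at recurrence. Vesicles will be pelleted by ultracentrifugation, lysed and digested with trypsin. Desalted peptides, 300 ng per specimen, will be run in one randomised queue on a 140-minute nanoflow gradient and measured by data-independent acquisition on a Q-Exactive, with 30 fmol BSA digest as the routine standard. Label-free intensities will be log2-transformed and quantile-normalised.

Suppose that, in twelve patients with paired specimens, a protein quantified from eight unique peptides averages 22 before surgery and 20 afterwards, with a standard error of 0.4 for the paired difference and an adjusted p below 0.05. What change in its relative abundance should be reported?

Let's walk this protein from the urine to the number. It starts in vesicles shed mostly by the kidney and urinary tract, so we can't assume it came from the tumour. In the centrifuge, some vesicles stay in the supernatant, some get caught in uromodulin, and some soluble protein comes down with the pellet. We then lose a little more at lysis, digestion and desalting. Losses common to both specimens cancel in the paired ratio, and eight peptides protect us against one that cleaves badly or becomes oxidised.

Next we load 300 ng, which discards information about urine concentration and total vesicle yield. Could extra uromodulin or albumin after surgery dilute our protein? To do that alone, it would have to make up about three quarters of a previously clean sample. That would be conspicuous, and it would lower most vesicle proteins together, a shift that quantile normalisation largely removes.

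Now the peptides reach the instrument. Our 47 gradients take at least four and a half days, so retention and sensitivity can drift. But to create this result, drift would have to cost this protein fourfold relative to the others, and fall mainly on postoperative specimens. The randomised queue makes that alignment unlikely, normalisation absorbs overall signal loss, and the BSA standard would reveal gross deterioration. What remains mostly adds scatter, which is already in our standard error.

So we take the difference as it stands: 20 minus 22 is −2 log2 units, a ratio of 0.25. With eleven degrees of freedom, the 95% interval is −2 ± 2.2 × 0.4, or −2.88 to −1.12. We report a fourfold, or 75%, decrease in geometric mean relative abundance in the urinary vesicle preparation after surgery, with an interval of about 54% to 86% lower and an adjusted p below 0.05.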